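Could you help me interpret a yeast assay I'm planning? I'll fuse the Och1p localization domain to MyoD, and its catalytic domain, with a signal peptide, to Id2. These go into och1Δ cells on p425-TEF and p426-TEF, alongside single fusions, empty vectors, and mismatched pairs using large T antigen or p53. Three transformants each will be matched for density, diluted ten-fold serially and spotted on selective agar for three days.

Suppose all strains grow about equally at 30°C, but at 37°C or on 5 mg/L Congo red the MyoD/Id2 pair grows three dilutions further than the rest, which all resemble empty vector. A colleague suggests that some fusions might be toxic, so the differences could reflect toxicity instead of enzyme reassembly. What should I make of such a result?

The telling detail is that the unsuccessful strains resemble empty vector. Cells lacking Och1p already grow poorly at 37°C and on Congo red because they cannot build mannan outer chains. Empty vector shows you that baseline with no fusion protein present, and your MyoD/Id2 strain grows roughly a thousandfold further down the dilution series. You are looking at a gain of function.

Toxicity is reasonable to consider with a strong promoter on high-copy plasmids. To explain this pattern, though, it would have to hold back all the controls while sparing the matched pair. The empty-vector strain has no fusion to poison it, and the single fusions and mismatched pairs do no worse than it does. Equal growth at 30°C also argues against a substantial general burden. Even toxicity that appears only under stress would not explain the result: if MyoD and Id2 merely neutralized each other's harmful effects, the pair would return to the empty-vector level, without exceeding it.

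The remaining controls tell you what the rescue needs. The single fusions show that neither the anchor nor the secreted catalytic domain is sufficient. The mismatched pairs show that simply expressing both halves with unrelated proteins attached is not enough. Matched starting densities and agreement among three transformants make uneven spotting or a chance suppressor very unlikely, and recovery under two different stresses fits repair of the same wall defect.

I would conclude that MyoD binds Id2 in the secretory pathway, holding the catalytic domain in the Golgi and restoring enough Och1p activity to strengthen the wall. The three dilutions describe the size of the growth rescue and are not a measure of binding affinity. Your planned controls already answer your colleague's concern.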